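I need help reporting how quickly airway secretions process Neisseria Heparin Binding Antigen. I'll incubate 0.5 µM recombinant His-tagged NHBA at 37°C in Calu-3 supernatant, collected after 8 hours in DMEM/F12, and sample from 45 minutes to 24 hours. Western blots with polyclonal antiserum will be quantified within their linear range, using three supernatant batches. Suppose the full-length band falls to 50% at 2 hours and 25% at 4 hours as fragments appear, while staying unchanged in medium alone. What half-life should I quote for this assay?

Following the NHBA from tube to blot, its first way to disappear without being cleaved is by sticking to plastic or aggregating. That would have to remove half the protein in two hours, yet the band is stable in medium alone, where there is less protein to block surfaces, and fragments appear in the supernatant. Proteolysis is much the better explanation. Losing the His tag would not hide the protein from a polyclonal antiserum, and unequal transfer or recognition of fragments does not matter because you are quantifying only the full-length band within its linear range.

The other question is whether free recombinant NHBA is more accessible than the lipoprotein anchored on a bacterium. It may well be, and the secretions are also diluted into culture medium, so the rate in an airway could differ considerably. That limits extrapolation, but it cannot change the half-life of the substrate you actually put in this assay.

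The kinetics are internally consistent. The band halves in the first two hours and again in the next two, as expected for first-order loss, with no sign that the protease is fading over that interval.

Quote an apparent half-life of about 2 hours, corresponding to a rate constant of about 0.35 per hour, for 0.5 µM full-length recombinant NHBA at 37°C in Calu-3 supernatant conditioned for 8 hours in DMEM/F12. Fit each batch separately using the points that remain quantifiable, which will probably exclude 24 hours, and report the spread across the three batches.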